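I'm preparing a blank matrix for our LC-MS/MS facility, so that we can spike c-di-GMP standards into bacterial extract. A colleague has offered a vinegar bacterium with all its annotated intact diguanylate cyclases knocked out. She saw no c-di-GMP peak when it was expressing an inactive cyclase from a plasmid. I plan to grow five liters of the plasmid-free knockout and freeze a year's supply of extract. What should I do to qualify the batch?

Measure the knockout itself before scaling up. An inactive cyclase can suppress c-di-GMP below detection in a host that otherwise holds about as much as wild type. Your blank could therefore contain analyte and bias every calibration. Reports of this are limited and conflicting, so run a pilot.

Grow the knockout with empty vector, inactive cyclase and active cyclase, plus wild type with empty vector, using the same inducer, antibiotic and harvest phase. The empty-vector knockout gives the baseline. A lower value with inactive cyclase reveals suppression. Also test the plasmid-free strain under your intended production conditions, and cross-check with a riboswitch reporter.

If you find a pool, look for cyclase pseudogenes whose catalytic domain survives after a premature stop, since they can remain working sources. Express them against empty-vector and domain-deleted controls, knock out positives, and compare with the immediate parent. Some signal may persist even then.

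Finally, assay the bulk extract unspiked. If it has no peak, label it “not detected,” with the limit and growth conditions.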